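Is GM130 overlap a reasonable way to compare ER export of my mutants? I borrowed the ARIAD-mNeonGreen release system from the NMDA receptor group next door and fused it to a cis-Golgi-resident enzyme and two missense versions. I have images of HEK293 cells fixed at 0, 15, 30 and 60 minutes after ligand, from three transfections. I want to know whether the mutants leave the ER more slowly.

Yes, it suits your protein. Your neighbors may have trouble with this measurement because GluN1/GluN2A receptors can get to the plasma membrane without piling up in the Golgi, leaving exported and retained receptors with similar scores. Your enzyme lives in the cis-Golgi, so successful export should concentrate it right beside your marker. Surface staining would tell you little.

Use the images you have. For every cell, segment the GM130 region, remove background, and calculate average green intensity in that region over average green intensity in the remaining cell area. Plot this against time for each construct, keeping the three transfections identifiable as replicates and comparing cells of similar brightness. A later or shallower climb than wild type suggests slower ER exit. Check that the missing signal is still in an ER pattern, since poor Golgi retention could also lower the value.

Outcomes with release assays vary among labs, so plot the normal enzyme first and make sure the tagged version becomes enriched as expected.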